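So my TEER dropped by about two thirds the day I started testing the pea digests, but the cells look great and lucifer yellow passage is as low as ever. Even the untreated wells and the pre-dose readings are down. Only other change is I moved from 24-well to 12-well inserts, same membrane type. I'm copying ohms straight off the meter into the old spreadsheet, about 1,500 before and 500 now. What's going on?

Your monolayers are fine. Raw resistance falls as membrane area rises, and 12-well inserts have about three times the area. With typical sizes, 1,500 Ω × 0.33 cm² gives 495 Ω·cm² and 500 Ω × 1.12 cm² gives 560 Ω·cm², so they're much the same even before blank correction.

To fix the spreadsheet:

1. Measure a cell-free 12-well insert in the same medium at the same temperature, since the old blank won't carry over.
2. Subtract that blank from each reading, then multiply by the manufacturer's stated area. Convert the old readings using their own blank and area.
3. Update the area and volumes in your lucifer yellow and Papp calculations too, and restate any pass threshold in Ω·cm².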